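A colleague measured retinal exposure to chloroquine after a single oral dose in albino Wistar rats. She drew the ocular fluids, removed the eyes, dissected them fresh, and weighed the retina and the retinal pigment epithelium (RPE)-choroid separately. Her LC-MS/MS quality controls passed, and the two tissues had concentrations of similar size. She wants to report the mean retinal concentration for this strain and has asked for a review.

Her fresh dissection is suitable, and she can report the result. Chloroquine causes trouble in pigmented eyes, where melanin concentrates it so strongly in the RPE-choroid that specks left on the retina inflate the reading. In those eyes, 90 minutes in 10% neutral buffered formalin before dissection helps the layers come apart.

These rats are albino, so that melanin reservoir is absent, as her similar tissue concentrations would suggest. Carryover multiplies the true value by 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio. Even supposing that R were 2 and f were 0.03, the error would be only 3%.

Fixing would therefore gain her almost nothing. It could also lower posterior tissue concentrations in albino eyes by roughly a third to a half, although the evidence for that is limited.

She should divide the drug amount in each retina by its wet weight, average the two eyes of each rat, and report the mean and standard deviation across animals, stating the strain.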